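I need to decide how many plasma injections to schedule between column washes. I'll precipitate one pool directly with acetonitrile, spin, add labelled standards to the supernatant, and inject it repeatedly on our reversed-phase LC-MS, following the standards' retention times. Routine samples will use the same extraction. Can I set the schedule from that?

Whenever a preparation discards material, I ask whether the thing being measured goes with it, since that makes readings low and unrepresentative. Direct precipitation probably does lose protein-bound metabolites. For profiling, bringing plasma to 1% formic acid beforehand gives stronger signals and, mainly in positive mode, tighter replicates.

Your pool may well suffer that loss, but it can't change this answer. The standards arrive after the pellet has gone, you are measuring when they elute, and the column will face the same kind of extract as in routine use. Prepare the pool as planned, without acid. Plot retention time against injection number, and schedule washes comfortably before the drift exceeds your tolerance.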